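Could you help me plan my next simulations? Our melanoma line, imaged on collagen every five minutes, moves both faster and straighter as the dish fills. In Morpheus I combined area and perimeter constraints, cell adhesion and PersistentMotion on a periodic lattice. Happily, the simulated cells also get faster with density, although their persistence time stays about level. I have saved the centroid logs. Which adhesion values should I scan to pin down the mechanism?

The telling detail is that your simulated cells gain speed without gaining persistence, whereas your melanoma cells gain both. Nothing you list keeps a cell in one piece. PersistentMotion may be driving fragments through neighbouring cells, which would look like fast migration in a centroid log. Postpone the scan and work in this order.

1. Save images of crowded runs, coloured by cell identity, and look for intermingled pieces. Count the separate patches belonging to each cell, remembering that a cell wrapped around the lattice edge is still whole. Plot the share of broken cells at each density.
2. Add ConnectivityConstraint and rerun the entire series with all other settings untouched. This is the test that matters most, because the slope can change sign.
3. Make sure a solitary cell still crawls like yours, since the constraint forbids some updates. Retune if needed. How large the artefact gets is poorly mapped, so try the paired runs at several reasonable propulsion strengths and contact energies.
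4. If fragmentation and the speed gain disappear together, regard the gain as artificial. If whole cells still accelerate, switch off adhesion and the other terms individually to locate the cause.
5. Compare with your movies at the densities actually present in each field. Exclude equilibration and sample positions roughly every 50 Monte Carlo steps. Obtain persistence time τp by fitting φ·exp(−τ/τp) to ⟨e(t)·e(t+τ)⟩ at positive lags, where e is the unit heading, and check the fit by eye. Require both speed and τp to follow your data, then examine clusters and neighbour alignment.

Should intact cells fail, look at what your real cells do on contact. Pseudopods that pull and adhere at their tips can raise both quantities, but support is qualitative and limited to one cluster-forming line, so add them only if your images justify it. Ruling out soluble signals will take bench work.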